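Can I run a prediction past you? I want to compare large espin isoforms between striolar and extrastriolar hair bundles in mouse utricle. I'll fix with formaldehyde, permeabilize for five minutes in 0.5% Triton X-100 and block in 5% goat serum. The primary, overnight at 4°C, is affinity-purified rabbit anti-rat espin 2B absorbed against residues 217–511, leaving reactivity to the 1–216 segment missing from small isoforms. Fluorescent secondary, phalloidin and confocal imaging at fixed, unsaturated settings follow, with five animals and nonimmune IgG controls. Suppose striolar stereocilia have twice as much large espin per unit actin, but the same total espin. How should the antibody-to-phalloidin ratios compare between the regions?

The striolar ratio should be roughly twice the extrastriolar one. Dividing by phalloidin corrects for differences in actin content, and your fixed, unsaturated settings keep the signals comparable.

Could the antibody see anything else? Substantial binding to small isoforms would flatten the difference, since total espin is equal, but absorption against 217–511 removes the antibodies to their shared sequence. Espin-like protein is also in stereocilia, but its strongest resemblance is to espin 1's ankyrin repeats, which the 2B immunogen lacks, so it's unlikely to contribute much.

Subtract the nonimmune IgG background and compare regions within each animal, and I'd expect about 2:1 across your five mice.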